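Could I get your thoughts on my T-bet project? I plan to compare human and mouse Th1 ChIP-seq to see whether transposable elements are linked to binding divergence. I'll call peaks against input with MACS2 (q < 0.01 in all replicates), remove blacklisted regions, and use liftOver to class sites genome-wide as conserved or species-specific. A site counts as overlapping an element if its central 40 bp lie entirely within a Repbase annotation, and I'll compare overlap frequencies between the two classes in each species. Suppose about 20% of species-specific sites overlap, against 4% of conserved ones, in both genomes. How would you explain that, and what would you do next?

A fivefold difference in both genomes is substantial, and requiring the central 40 bp to lie inside an element puts the likely binding sequence within the repeat. Could location alone produce it? Conserved sites tend to lie nearer promoters, where elements are scarce. But suppose, roughly, that 80% of species-specific sites and 40% of conserved sites were distal, with no elements at proximal sites at all. That still gives only a twofold difference. Reaching fivefold would need conserved binding to be almost confined to promoters, which is unlikely for a factor that binds enhancers as extensively as T-bet.

So I'd read this as transposable elements contributing to binding divergence, probably by bringing in T-bet motifs, or sequences that later mutated into them. They would account for up to about a fifth of species-specific sites. Next, I'd separate lineage-specific insertions from ancestral repeats, identify enriched families, look for T-box motifs at their summits, and test whether nearby genes show species-specific Th1 expression.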